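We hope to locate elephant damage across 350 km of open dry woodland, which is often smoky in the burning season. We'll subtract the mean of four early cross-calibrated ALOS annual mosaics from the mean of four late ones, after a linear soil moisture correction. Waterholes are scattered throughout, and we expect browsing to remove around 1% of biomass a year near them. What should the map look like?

You can forget about the smoke, since L-band radar passes through it.

The difficulty is that you're seeking a faint signal in the difference between two products, each sewn together from many dates. Joins that are invisible in either can stand out once the shared landscape is subtracted, and a correction based on field conditions may miss them if the values have since been reworked.

Alongside any patches around waterholes, then, be prepared for long, straight bands following the satellite's paths. Those imaged wetter in the early years will tend to show loss, and those wetter later will show gain. Half a decibel across eight years resembles 1.5% annual change, so a band could either erase your browsing signal or implicate elephants where there are few.

These bands can outlast a moisture correction because they may be only loosely related to soil moisture, probably partly as a result of the provider's adjustments. To reduce them, map annual percentage change for each of the 16 early–late pairs and split it by acquisition interval. Flag segments that are outliers within a 240 by 90 km window, moving the window a third at a time. Remove an area from a pair if over half its windows flag it, and average each period using each year's count of surviving pairs as its weight. The bands should weaken, while sites with known, lasting damage should still show loss.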